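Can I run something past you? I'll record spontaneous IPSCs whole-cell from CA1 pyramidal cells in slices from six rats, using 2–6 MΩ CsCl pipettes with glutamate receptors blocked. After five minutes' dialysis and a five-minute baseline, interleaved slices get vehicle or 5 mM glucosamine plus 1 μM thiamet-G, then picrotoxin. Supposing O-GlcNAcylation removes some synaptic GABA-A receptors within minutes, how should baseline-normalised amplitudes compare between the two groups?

With CsCl inside and glutamate receptors blocked, the size of each event depends largely on how many GABA-A receptors open, so removing some should shrink it. Glucosamine feeds UDP-GlcNAc synthesis while thiamet-G blocks removal of the modification, making this a reasonable way to raise O-GlcNAcylation within a recording.

The first thing I'd weigh is series resistance creeping upwards, which would filter the currents and make them look smaller and fewer. To mimic your effect, though, it would have to rise substantially more in treated cells than in vehicle cells. Your interleaved controls share the same recording time and solution change, as well as any rundown or continued chloride loading. The treatment adds only roughly 5–10 mOsm to a bath of about 300, which gives little reason for access to deteriorate selectively. The usual test pulse and exclusion of cells changing by more than about 20% will cover it.

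The other consideration is your detection threshold. As events shrink, the smallest disappear into the noise, so the mean of those remaining understates the reduction. Chloride-loaded IPSCs at a negative holding potential are typically tens of picoamps, against a threshold of roughly 5–10 pA, so this should soften the difference without erasing it. It does mean that an accompanying fall in frequency needn't be presynaptic.

You should expect lower baseline-normalised amplitudes with glucosamine plus thiamet-G than with vehicle. Vehicle cells should stay near 100% or drift slightly down, while treated cells should fall further over the minutes after wash-on, with their amplitude distribution shifting towards smaller events. As a rough guide, losing a fifth of the receptors would give about 80–90% of the vehicle value. Picrotoxin should then abolish the events in both groups, confirming that they are GABA-A currents.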